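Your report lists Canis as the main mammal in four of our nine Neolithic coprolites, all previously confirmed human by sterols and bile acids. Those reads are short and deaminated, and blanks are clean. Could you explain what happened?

Those four may well be dog droppings. Short, deaminated reads and clean blanks support ancient Canis DNA, while sterols and bile acids alone cannot confirm a human producer. Dogs may acquire human markers by eating human faeces or sharing food. People eating dog, or ancient contamination, also remain possible. To check:

1. Compare human and Canis read counts in all nine by competitive mapping, and profile the gut microbes, for example with coproID. Dominant Canis DNA with canine microbes indicates a dog. Abundant etched bone would support this.
2. Compare cores with surfaces and adjacent sediment. More Canis outside suggests ancient leaching from dog urine or faeces, which blanks cannot detect.
3. Check the human reads for damage too. A human gut community alongside ancient human DNA supports dog consumption, as would butchered dog bones on site.

Meanwhile, report the four as possibly canine, noting the conflicting lipids, and keep them out of the human diet and parasite results.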